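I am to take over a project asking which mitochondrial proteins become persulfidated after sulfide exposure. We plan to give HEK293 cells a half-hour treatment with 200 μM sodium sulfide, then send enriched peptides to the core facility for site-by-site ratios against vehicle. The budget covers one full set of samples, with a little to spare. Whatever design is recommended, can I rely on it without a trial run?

I can rely on some of it. In these cells, at this dose and time, Na₂S leaves almost no sites measurably higher, so I shouldn't spend the budget expecting a long list. I can also rely on the polysulfide Na₂S₄, at matching dose and time, raising nearly all quantified sites. That would map susceptible cysteines, though not necessarily those that endogenous H₂S reaches.

What I can't take on trust is any sulfide regimen. Outcomes vary from lab to lab, for reasons unknown. Several other cell types gain total persulfidation after 1 to 24 hours, but that doesn't establish that waiting longer would rescue my sites.

Our question concerns sulfide, so the spare money goes on a pilot of vehicle, Na₂S and Na₂S₄ in our own cells and assay. If both donors are flat, I'll check reagents, enrichment and normalization. If only polysulfide responds, other sulfide doses and times are worth trying, as is measuring total signal. I'll release the main budget once a sulfide condition rises above vehicle.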